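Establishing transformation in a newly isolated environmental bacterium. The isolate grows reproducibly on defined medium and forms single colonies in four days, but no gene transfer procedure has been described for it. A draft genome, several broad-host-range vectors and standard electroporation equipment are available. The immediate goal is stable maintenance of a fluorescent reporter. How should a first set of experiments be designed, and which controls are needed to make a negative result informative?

Establish selection first, then test several replicons by electroporation and conjugation in parallel, since conjugation often succeeds where electroporation fails.

1. Plate a realistic cell load on an antibiotic dilution series, and choose a concentration that stays clean for two weeks.
2. Check the genome for resistance genes, native plasmids and restriction systems. If restriction looks likely, compare DNA from standard and dam/dcm-negative E. coli.
3. Try pBBR1, RK2 and RSF1010 vectors if the isolate is Gram-negative, ideally with the same marker.
4. Wash exponential cells three times in cold 10% glycerol. Pulse 50 µl with 100 to 500 ng DNA at 12, 15 and 18 kV/cm (25 µF, 200 ohms), and recover for one to two doublings.
5. Mate mobilisable vectors overnight using a diaminopimelate-requiring donor, then select without that supplement.

Include no-DNA, donor-only and recipient-only controls for background, viable counts before and after pulsing for killing, and an E. coli recipient to validate the DNA, equipment and donor. Incubate for two to three weeks.

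Poor survival calls for gentler washes or pulses. Good survival without transformants points to entry, restriction, replication or marker expression, so try a mini-Tn7 or mariner transposon next to bypass replication.

Confirm restreaked colonies by plasmid PCR and 16S sequencing, even if they are dark, then measure fluorescence and retention over about 20 generations without antibiotic.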